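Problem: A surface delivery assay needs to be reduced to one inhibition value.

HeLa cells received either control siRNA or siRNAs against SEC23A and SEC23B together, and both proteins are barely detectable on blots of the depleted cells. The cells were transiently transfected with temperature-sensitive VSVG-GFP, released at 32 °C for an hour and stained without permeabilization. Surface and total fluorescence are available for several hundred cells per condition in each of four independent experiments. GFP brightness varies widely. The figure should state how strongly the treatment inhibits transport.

Solution: Pool the cells within each condition and experiment, and report one overall value.

A pooled value can mislead when export capacity is only partly reduced. After depletion of SEC23A alone, for example, SEC23B probably carries modest cargo loads, so the defect shows mainly in bright cells and must be reported by expression level. Here both paralogs have been depleted. Neither is left to cover for the other, and inhibition is expected at ordinary loads too, so the usual summary answers the question.

1. Keep all healthy, GFP-positive cells, using the same criteria for both conditions. Include bright cells and those without surface staining, since a cell that contains cargo and delivers none may be fully blocked.
2. Confirm that neither channel saturated the detector and that the surface antibody was not limiting.
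3. Subtract background from each channel. Divide each cell's corrected surface signal by its corrected total GFP to obtain its transport value.
4. Check that the GFP distributions are similar in control and depleted cells, so that you are comparing like with like.
5. For each experiment, calculate R = median transport in depleted cells / median transport in control cells.
6. Test the four log R values against zero with a one-sample t test. The sample size is four, because cells from one experiment are not independent replicates.
7. Back-transform the mean log R and its confidence limits, and express each as percentage inhibition, 100 × (1 − R).

Show the four experimental values alongside the overall estimate and its interval. In the legend, describe the result as the effect of combined SEC23A and SEC23B depletion on VSVG delivery, since this design does not separate the contributions of the two proteins.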